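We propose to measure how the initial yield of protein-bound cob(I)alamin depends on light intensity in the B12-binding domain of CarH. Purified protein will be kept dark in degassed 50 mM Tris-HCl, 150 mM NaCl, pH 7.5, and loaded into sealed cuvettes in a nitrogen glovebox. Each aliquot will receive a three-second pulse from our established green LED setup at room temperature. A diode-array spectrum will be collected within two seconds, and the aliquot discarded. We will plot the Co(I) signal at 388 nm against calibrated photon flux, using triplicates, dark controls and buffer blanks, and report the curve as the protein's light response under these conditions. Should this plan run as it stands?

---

The chromophore starts as dark-state adenosylcobalamin, so I first wonder whether any converts before the pulse. Dark handling should keep that small. The diode array's white beam can also drive photolysis, but each aliquot is read once, briefly, and the dark controls receive the same measuring light. Accumulated exposure therefore should not masquerade as an intensity effect.

Once Co(I) forms, its obvious exit is oxidation. Trace oxygen would consume proportionally more at low yields and could create an apparent threshold, but degassed buffer, glovebox loading and sealed cuvettes are the appropriate defence. Slower conversion to Co(II), or release from the protein, has little time to act before a reading taken within two seconds. I cannot exclude some decay in that interval, although it would matter more for an absolute quantum yield than for your comparison.

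Could brighter light divert material elsewhere? Over three seconds, a photoproduct might absorb a second photon, and the starting material may become depleted. Either could bend the curve. However, Co(I) absorbs much more weakly in the green than near 388 nm, and I have no firm reason to expect substantial secondary photochemistry. Any such bending would also belong to the response under your stated conditions. Heating from so short an LED pulse should be minor.

That leaves the readout. Other cobalamin states absorb at 388 nm, but the Co(I) band is strong and distinctive, the dark controls supply the starting absorbance, and you will already have full spectra to show whether Co(II) or Co(III) contributes. Tetramer dissociation should not remove chromophore from the beam, since the products are expected to stay soluble.

Yes, I would run it as it stands. I am reasonably confident it will measure what you intend to report, namely the Co(I) signal shortly after a three-second pulse as a function of incident flux.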